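Revealing ribosome-bound mRNA decay fragments with a brief transcription shutoff

In Drosophila S2 cells, decay fragments of an unstable microRNA-targeted reporter are faint on Northern blots of polysome gradients while transcription runs. Freezing ribosomes with emetine and taking a normal exposure can therefore miss them. After a brief transcription shutoff followed by emetine, they are prominent.

Shutoff removes the supply of new full-length mRNA, so fragments probably gain share as existing transcripts decay. Many might instead accumulate against frozen ribosomes during the emetine incubation, although their faintness with emetine alone argues against that being the whole explanation.

This schedule is workable for a half-life of about eight minutes, though not shown side by side to beat alternatives.

First, add actinomycin D to 5 µg/mL for ten minutes, roughly one half-life. This leaves the bulk polysome profile unchanged in S2 cells. In other cells, compare the profile with an untreated one.

Next, add emetine to 100 µg/mL for ten more minutes, then harvest and run the gradient. Allow for a weaker full-length signal, since transcription is off for twenty minutes in all.

Finally, probe the 5′ and 3′ parts of the coding region separately. Fragments that have lost their 5′ ends appear only with the 3′ probe. For a microRNA target, include a reporter with mutated sites, which gives far fewer fragments.

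To adapt or skip shutoff, compare twenty minutes of actinomycin D with vehicle, each with emetine for the last ten minutes or only at rapid, cold lysis. Confirm that polysomes survive, and compare fragment-to-full-length ratios on one blot. If fragments are clear with vehicle, skip shutoff. Otherwise, use it if it reproducibly raises the ratio. If fragments require the emetine incubation, report them as emetine-dependent, since the drug could be creating or merely preserving them. If none appear, try other intervals or a ligation assay.

The schedule is known to work for one reporter in S2 cells. A second, with a 3 kb 3′ UTR and only one minute of actinomycin D before emetine, gives less clear fragments, possibly because of the long UTR or the shorter shutoff. Enrichment isn't established for that reporter, endogenous mRNAs, stable mRNAs or other organisms.

Leave transcription running when measuring steady-state amounts, because shutoff changes them. You also need no shutoff to detect decapped ends in total RNA by ligation and PCR, or to test whether full-length mRNA is translated by comparing emetine with harringtonine. To look for an unstable mRNA's ribosome-bound fragments on a Northern blot, start with about one half-life of shutoff, then add emetine.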